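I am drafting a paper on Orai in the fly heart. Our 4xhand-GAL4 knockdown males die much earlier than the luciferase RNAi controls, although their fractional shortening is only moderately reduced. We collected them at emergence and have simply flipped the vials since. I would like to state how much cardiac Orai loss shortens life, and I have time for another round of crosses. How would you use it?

I would repeat the survival assay without wings before quoting a number. Driving Orai or Stim RNAi with 4xhand-GAL4 harms the wings, likely through hand expression in the accessory pumps that supply them. Flies may then stick to food or vial walls, a hazard your luciferase controls largely escape. The resulting gap can be around two and a half times too large.

1. Cross both RNAi lines to 4xhand-GAL4 and to tinC-GAL4, which leaves wings unharmed. Prepare at least three independent cohorts, each with about 30 males per group.
2. On eclosion day, assign flies to clipped and intact groups regardless of appearance. Choosing good wings could select weak knockdown.
3. Clip both wings that day, treating knockdowns and controls identically.
4. Maintain up to ten per vial at 25 °C, flipping and scoring every third day.
5. Report control minus knockdown median lifespan for clipped flies. Any extra deficit in intact flies estimates the wing contribution, which needs measuring because the existing evidence is slim.

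Compare contractility across drivers as well. Earlier death with a milder heart defect suggests a noncardiac cause.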